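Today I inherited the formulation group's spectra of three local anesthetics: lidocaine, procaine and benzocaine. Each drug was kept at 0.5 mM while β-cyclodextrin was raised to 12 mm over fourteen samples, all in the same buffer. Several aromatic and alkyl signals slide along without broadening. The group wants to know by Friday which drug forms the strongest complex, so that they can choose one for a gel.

My main job is to get one shared Kd per drug after checking that its protons can be pooled. Picking a favorite peak could reverse the order, and averaging separate constants would let barely moving peaks distort it. A joint fit leans on the big shifts.

I'll trace every resolved, nonexchanging proton, noting the parts I can't see, and fit each alone first. Kd may be near my drug concentration P, so I need δ = δ₀ + Δδmax·[S − √(S² − 4PL)]/(2P), with L the total cyclodextrin and S = P + L + Kd.

Does each curve flatten? A straight one tells me only Δδmax/Kd, so I can't rank it. I'll test stability through several hundred refits with new starting values and one random point missing. That scatter would flatter my precision, so I'll bootstrap the confidence intervals.

Next I'll plot each proton's log Kd against its largest observed shift change. If any strays are small or nearly linear, I'll fit a common Kd with individual δ₀ and Δδmax values and show the per-proton range. Among large, saturating shifts, I'll suspect conflict if intervals for log Kd differences miss zero or the joint fit leaves systematic residuals. If checking pH, metal binding and reference drift doesn't resolve it, each proton gets its own apparent Kd.

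Then I'll rank roughly 10,000 bootstrap draws and tally the places. I'll also redo the ranking with each proton withheld. Where two drugs swap, I'll call their order probe-dependent and say which proton decides it. I'll claim only the orders that hold throughout.

Pooling has support for cyclodextrin–drug complexes with Kd around 0.1–1 mM, though mine may fall outside that range. Before the group commits to a gel, I'll ask for a calorimetry check.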